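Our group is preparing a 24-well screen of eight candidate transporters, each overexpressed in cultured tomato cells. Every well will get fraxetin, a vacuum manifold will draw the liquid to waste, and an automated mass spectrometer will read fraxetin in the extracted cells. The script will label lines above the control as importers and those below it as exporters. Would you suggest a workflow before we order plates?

Put a collection plate under the manifold, and find out what your cells make from fraxetin before writing the script. Tobacco BY-2 cells store it as glycosides, and expressing the exporter NtPDR3 can shrink that store about fivefold while increasing free fraxetin. Your script would label that line an importer, so check for conjugation in tomato.

Start with LC-MS of fed and unfed cells, seeking mass increments of 162.053 Da for each hexose. With negligible metabolism, the parent in cells and filtrate is sufficient. Otherwise, include the conjugates, calibrated against a standard such as fraxin.

Match density and any induction across wells, and begin with 20 µM for an hour. Freeze both fractions immediately after filtration and extract the cells with acidified methanol. Have the script sum moles in cells (C) and filtrate (M), flag unusual values of (C + M)/dose, and rank lines by C/(C + M).

Diminished conjugation can lower that score too. Label lines with lower retention and more compound in the filtrate as probable exporters, and send them on for independent testing, such as secretion measurements in silenced plants.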